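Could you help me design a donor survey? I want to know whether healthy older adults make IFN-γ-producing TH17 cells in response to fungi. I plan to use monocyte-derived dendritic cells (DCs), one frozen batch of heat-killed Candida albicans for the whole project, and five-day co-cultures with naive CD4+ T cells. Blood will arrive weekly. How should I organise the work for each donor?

Most people would worry about the fungal preparation drifting between weeks, but your single batch takes care of that. I would think harder about the handover between the two cell types. A stimulated cell changes what it signals over time, so a partner making a lasting decision may record mainly the moment when they met. Repeating one schedule across donors repeats any bias too.

Your DCs sense Candida through dectin-1, but only many hours later activate TGF-β, a brake on IFN-γ co-production. Probably for that reason, about three quarters of IL-17+ cells make IFN-γ after a few hours of priming, against a fifth after two days. With a one-day setup, your donors could agree beautifully, and you might credit age or the fungus with an effect of your timetable.

Priming time can reverse the answer, so build it into the survey. Split each donor's DCs into unstimulated, 3 h and 48 h arms, and co-culture at 1:1. Report total IL-17+ frequency and the fraction of those cells making IFN-γ. Before calling co-production a feature of anyone's antifungal response, see whether it persists at 48 h, and whether 20 ng/ml active TGF-β1 reverses it in the short arm.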